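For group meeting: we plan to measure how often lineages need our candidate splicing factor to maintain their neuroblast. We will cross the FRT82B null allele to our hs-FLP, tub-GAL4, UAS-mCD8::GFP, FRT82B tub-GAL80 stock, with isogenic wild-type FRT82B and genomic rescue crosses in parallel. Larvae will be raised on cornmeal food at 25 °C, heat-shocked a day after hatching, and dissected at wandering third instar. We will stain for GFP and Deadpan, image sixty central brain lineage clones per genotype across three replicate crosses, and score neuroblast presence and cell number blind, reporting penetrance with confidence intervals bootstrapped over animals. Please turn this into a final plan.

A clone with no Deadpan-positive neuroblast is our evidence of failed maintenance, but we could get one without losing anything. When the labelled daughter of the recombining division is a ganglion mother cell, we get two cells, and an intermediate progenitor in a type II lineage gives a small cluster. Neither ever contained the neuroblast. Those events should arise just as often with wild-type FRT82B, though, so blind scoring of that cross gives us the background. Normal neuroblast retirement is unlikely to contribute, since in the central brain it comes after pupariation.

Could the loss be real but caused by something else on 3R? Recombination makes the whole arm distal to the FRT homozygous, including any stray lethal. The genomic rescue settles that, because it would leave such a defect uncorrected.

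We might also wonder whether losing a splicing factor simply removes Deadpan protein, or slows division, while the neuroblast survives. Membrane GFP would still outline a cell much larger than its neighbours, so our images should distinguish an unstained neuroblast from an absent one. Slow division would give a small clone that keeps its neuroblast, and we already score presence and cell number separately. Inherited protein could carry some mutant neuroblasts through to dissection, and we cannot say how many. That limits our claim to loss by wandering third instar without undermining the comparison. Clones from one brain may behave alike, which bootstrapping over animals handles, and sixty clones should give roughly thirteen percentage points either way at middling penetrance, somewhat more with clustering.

We should also question the clones that keep their neuroblast. Could a lineage become green without becoming homozygous? Anything that stopped GAL80 expression would do it, and nothing in our plan reads genotype directly. It took an experiment, rather than deduction, to suggest that this matters, and the evidence is still thin. Central brain neuroblasts sometimes silence tub-GAL80 without recombining and pass that state to their progeny. Such lineages retain a good copy of our gene, so they would lower apparent penetrance while passing unnoticed in both controls.

We will put a GAL4-independent marker, such as ubiquitous RFP, distal to FRT82B on the GAL80 arm and use that stock for all three crosses. True clones will lose it, even if inherited splicing factor lingers, whereas false clones will stay red. We will read the marker blind to phenotype and collect sixty verified clones per genotype across three replicates. Penetrance at wandering third instar will come from those alone, bootstrapped over animals, with the rejected fraction reported beside it.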